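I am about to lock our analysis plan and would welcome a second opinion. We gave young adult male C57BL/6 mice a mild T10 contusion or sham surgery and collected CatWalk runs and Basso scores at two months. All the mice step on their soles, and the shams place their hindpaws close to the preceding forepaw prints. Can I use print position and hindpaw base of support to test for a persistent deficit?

Yes, go ahead with both. Placement measures can hide mild injury when healthy animals already place their paws abnormally, as A/J mice do, making girdle support preferable for that strain. Your mice are C57BL/6 and your shams place their paws normally, so that concern does not apply.

Average at least three continuous runs for each animal and make two-sided comparisons with your shams. Check speed and Basso scores as usual. Increased print position or a wider hindpaw base can then be read as lasting impairment.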